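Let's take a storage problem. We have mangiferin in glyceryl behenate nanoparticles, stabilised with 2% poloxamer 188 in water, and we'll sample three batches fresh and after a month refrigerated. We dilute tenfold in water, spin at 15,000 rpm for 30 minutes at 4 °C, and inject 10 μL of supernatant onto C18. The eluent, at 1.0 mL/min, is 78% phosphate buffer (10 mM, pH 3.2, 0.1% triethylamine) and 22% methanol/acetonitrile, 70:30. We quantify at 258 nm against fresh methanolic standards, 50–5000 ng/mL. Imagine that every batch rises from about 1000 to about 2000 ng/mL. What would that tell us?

Your mangiferin starts in the lipid, on its surface or in the water, and the spin is meant to leave you only the last portion. Tenfold dilution may release some surface-bound drug, but it does so at both time points. The readings correspond to roughly 10 and 20 μg/mL before dilution, low enough that solubility should not cap them.

Glyceryl behenate is close to water in density, so fine particles may escape pelleting and carry drug into the injection. To explain a doubling, that carryover would have to increase substantially in every batch. Storage tends to enlarge particles and make them easier to remove, so this is unlikely, although ultrafiltering one supernatant would check the absolute level.

At the detector, an ingredient could hide under the peak. However, poloxamer and the lipid barely absorb at 258 nm, and injected methanol elutes early. An interferent would have to appear during refrigeration, co-elute and match the entire original signal, which is implausible.

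The likeliest reading is that unentrapped mangiferin has roughly doubled through leakage, plausibly as the lipid crystals became more ordered and expelled it. About 10 μg per mL of dispersion has been released. You need the total drug content to express that as lost entrapment, which could be small.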